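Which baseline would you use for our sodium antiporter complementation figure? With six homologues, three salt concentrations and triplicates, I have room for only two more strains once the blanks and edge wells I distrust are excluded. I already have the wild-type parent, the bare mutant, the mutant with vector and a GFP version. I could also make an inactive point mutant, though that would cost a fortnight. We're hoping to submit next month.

Use the mutant with empty vector as your baseline, and give the second slot to the wild-type parent. The vector strain shares the homologues' backbone, antibiotic and inducer, while the wild type shows how complete the rescue is. Ideally, transform the parent with empty vector too, so that everything grows in the same medium.

Before committing, run your four existing controls on a separate plate at your lowest and highest salt, omitting antibiotic for plasmid-free strains. Read the OD every few minutes, since an empty vector occasionally causes an early stall or lysis that endpoints miss. That gives you a supplementary panel and checks the choice:

- If the bare mutant, vector and GFP strains behave alike, go ahead with the vector.
- If the vector strain grows clearly worse than both, use GFP as the baseline and explain why, since a sick control flatters every homologue.
- If only GFP grows worse, it probably reflects expression burden, so keep the vector.

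I wouldn't delay submission for the point mutant. It best matches the burden of making a membrane protein, but only for its own homologue, and you would need to show that it is expressed. Start it in parallel if the rescue is marginal or your central claim is that transport itself is required.

For the main experiment, start from low-salt precultures adjusted to the same OD, around 0.02, and hold the pH constant, because antiporter activity often depends strongly on it. Make one of your three salt concentrations permissive for the mutant, so readers can see that the differences depend on salt. Use independent transformants for the triplicates, vary their positions and plot the individual points.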